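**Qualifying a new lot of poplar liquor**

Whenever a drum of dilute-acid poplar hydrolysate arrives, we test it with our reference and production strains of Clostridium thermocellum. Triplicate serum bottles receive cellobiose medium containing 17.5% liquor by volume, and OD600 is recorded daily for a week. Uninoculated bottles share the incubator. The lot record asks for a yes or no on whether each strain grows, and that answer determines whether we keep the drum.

Zeroing on an uninoculated bottle is customary, but it overlooks color removed by cells. Either strain may lighten the liquor enough to read negative, so a flat curve could wrongly condemn a lot.

1. Include liquor-free cultures, so that a bad inoculum is recognized.
2. Sample immediately after inoculation and then daily, because growth is judged from the starting value.
3. Read each mixed sample against water to capture cells and color together.
4. Centrifuge it and promptly read the clear supernatant, keeping path length and dilution unchanged. Never share this reading between bottles or days, because fading may differ.
5. Subtract the supernatant value from the mixed value to obtain cell OD. Enter "yes" when it rises beyond the triplicate scatter.
6. Process uninoculated bottles likewise, because precipitates can mimic cells.
7. Check flat or marginal bottles by washed-pellet protein, since the evidence on fading is narrow and the subtraction needs verifying on our liquor.
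8. Give the incubation time with every "no," because growth can start late. If only conventionally blanked, flat readings exist, enter "unresolved."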